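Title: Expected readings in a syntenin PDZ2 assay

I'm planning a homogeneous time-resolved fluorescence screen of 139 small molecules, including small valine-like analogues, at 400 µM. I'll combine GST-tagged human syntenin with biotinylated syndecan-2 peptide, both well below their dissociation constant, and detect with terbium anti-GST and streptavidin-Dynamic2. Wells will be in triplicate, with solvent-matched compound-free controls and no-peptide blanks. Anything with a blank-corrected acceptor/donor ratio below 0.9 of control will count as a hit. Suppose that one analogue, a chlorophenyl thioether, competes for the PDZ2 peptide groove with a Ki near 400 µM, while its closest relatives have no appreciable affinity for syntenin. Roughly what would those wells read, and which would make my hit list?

Terbium transfers energy to the acceptor when peptide binding brings the two labels together, so the blank-corrected ratio is approximately proportional to the amount of syntenin–peptide complex. With both partners well below their dissociation constant, the peptide barely opposes a competitor, and the IC50 is close to the Ki. The fraction of signal remaining is therefore about 1/(1 + [inhibitor]/Ki).

For the thioether, this gives 1/(1 + 400/400), or 0.5. Compounds at 400 µM can interfere optically, but delayed reading rejects short-lived fluorescence and the ratio corrects for much of any attenuation. Small valine analogues are also unlikely to absorb much at the relevant wavelengths.

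The thioether wells should read roughly 50% of control, making it a clear hit. Its non-binding relatives should read about 100% and stay off the list. With typical well-to-well scatter of a few percent, a triplicate mean might occasionally slip just below 0.9, but it would look quite different from the thioether's halving and should disappear on retesting.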